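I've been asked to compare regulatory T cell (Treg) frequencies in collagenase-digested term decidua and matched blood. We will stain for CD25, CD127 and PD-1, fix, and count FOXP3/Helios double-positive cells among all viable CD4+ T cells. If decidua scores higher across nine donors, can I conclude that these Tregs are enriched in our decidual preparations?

That panel makes me wonder whether a preliminary filter could remove unusual positives. Drug-site mapping can lose real pockets that way, by requiring that excess drug block labelling by a probe.

Some decidual Tregs express CD127, so a live sort would call for CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells, retaining the probable effectors with high PD-1. Given mixed reports, I'd have to validate that.

But the loss requires a gate that rejects cells on CD127, and here it is only recorded. Every CD4+ T cell reaches the FOXP3/Helios plot. I'll run the paired comparison as planned, and read a higher frequency as enrichment of double-positive Tregs.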